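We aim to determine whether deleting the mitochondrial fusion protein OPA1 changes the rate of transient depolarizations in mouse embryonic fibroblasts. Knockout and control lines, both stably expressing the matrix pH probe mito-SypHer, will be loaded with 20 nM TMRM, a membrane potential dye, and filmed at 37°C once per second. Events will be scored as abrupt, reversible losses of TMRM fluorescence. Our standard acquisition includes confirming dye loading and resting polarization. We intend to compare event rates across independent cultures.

**Choice of readout.** Event counts can mislead when mitoflashes, brief rises in matrix pH, stand in for depolarizations. OPA1-null mouse embryonic fibroblasts lose nearly all detectable flashes while depolarizing at about the usual rate. Results are mixed across laboratories, so anyone relying on flashes should check them against membrane potential in their own cells. Our events, however, come directly from TMRM. A depolarization enters the count whether its pH rise is visible, faint or absent, so the planned comparison answers the question.

**Scoring.** An analyst blind to genotype will mark reversible drops that stand out from baseline noise and reject focus shifts. The same rules will apply to both lines. Cells with no events will remain in the dataset.

**Comparison.** Each cell's count will be divided by its recording time in minutes. We will average these rates within each culture and treat independent cultures as the replicates. We will proceed with the TMRM analysis as designed and report the difference between genotypes with its confidence interval.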